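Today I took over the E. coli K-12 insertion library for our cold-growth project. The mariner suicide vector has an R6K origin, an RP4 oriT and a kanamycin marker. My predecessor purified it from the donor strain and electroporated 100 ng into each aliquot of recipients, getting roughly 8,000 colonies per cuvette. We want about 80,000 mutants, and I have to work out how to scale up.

The RP4 oriT makes me pause over recipient survival. When live donors deliver a vector like this in large excess, its lack of entry exclusion allows repeated mating, which can kill recipients. That is when expressing trbK from the transferred DNA is worth the cloning.

Here, though, the plasmid goes in as purified DNA by electroporation. No donor cells meet the recipients, so there is no transfer machinery to engage them and nothing for trbK to block. I will keep the vector as it is and scale up normally.

Dividing 80,000 by 8,000 gives ten cuvettes, and I will do twelve to allow for arcing or a weak aliquot. I will keep the DNA low in salt, use the same pulse settings and limit recovery to about an hour so that siblings do not inflate the count. A no-DNA control will check the kanamycin selection. After estimating the total from dilution plates, I will pool the colonies, freeze aliquots and sequence the junctions to count unique insertions.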